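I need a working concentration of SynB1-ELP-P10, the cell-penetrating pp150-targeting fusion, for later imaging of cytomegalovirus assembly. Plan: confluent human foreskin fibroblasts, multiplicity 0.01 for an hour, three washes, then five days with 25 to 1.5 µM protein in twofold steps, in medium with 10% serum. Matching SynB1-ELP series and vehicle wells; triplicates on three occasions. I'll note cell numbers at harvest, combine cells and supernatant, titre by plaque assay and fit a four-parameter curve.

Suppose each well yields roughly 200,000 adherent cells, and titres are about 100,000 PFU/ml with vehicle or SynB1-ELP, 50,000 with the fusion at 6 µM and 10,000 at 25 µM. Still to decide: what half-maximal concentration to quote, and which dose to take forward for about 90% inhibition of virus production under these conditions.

Before fitting anything, let's ask what else each component could do. SynB1 is cationic and can disturb membranes, so the fusion might lower yield by killing fibroblasts. To explain a tenfold fall that way, we would need extensive cell loss, yet every well retains about 200,000 adherent cells. Counts can miss subtler stress, but the matching SynB1-ELP series also leaves titres untouched. Toxicity is an unlikely explanation.

The ELP can coalesce when warm, while serum and plastic can bind protein and serum proteases can trim it. These could lower the available dose, but the carrier control argues against nonspecific trapping of virus, and any losses are already included in a nominal concentration measured in this medium.

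Then we harvest. Combining cells and supernatant means that retained virus is not mistaken for reduced production, although it also carries fusion into the plaque assay. Counting 10,000 PFU/ml involves roughly a tenfold to hundredfold dilution, leaving at most about 2.5 µM during adsorption and much less under the overlay. That is unlikely to suppress plaques appreciably.

We can quote a half-maximal concentration of about 6 µM and take 25 µM forward for about 90% inhibition. Those points imply a reasonable Hill slope of roughly 1.5. Since 25 µM is the top dose, the lower plateau will be poorly defined, so we should constrain it or report the concentration giving 50% of control yield. Both figures apply to five days in 10% serum at multiplicity 0.01.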